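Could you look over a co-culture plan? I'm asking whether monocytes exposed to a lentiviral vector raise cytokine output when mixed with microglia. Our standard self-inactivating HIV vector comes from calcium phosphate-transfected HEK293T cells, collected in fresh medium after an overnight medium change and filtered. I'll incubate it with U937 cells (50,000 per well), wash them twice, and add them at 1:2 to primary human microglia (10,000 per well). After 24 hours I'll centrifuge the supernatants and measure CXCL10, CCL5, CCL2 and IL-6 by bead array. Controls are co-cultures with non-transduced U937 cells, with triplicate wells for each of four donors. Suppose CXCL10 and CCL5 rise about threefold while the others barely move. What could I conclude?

The obvious reading is that vector-exposed U937 cells selectively raise chemokine output in the co-culture. Calcium phosphate carried over from transfection could undo that, since the particles can activate myeloid cells and your controls never encounter them.

That would require a meaningful dose of precipitate to survive your handling. Most is discarded at the medium change before vector collection, and filtration removes remaining aggregates before the U937 cells see it. Two washes then reduce any residue further before it reaches the microglia. Dissolved carryover is trivial beside the roughly millimolar calcium and phosphate already in medium. Particle-driven inflammation would also tend to involve IL-1 and IL-6, whereas raised CXCL10 and CCL5 with flat IL-6 better fits an interferon-type response. Calcium phosphate is therefore a very unlikely explanation.

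The straightforward reading holds. If the rise is consistent across your four donors, you can conclude that exposing U937 cells to your vector preparation increases the co-culture's CXCL10 and CCL5 output about threefold at 24 hours, with little change in CCL2 or IL-6.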